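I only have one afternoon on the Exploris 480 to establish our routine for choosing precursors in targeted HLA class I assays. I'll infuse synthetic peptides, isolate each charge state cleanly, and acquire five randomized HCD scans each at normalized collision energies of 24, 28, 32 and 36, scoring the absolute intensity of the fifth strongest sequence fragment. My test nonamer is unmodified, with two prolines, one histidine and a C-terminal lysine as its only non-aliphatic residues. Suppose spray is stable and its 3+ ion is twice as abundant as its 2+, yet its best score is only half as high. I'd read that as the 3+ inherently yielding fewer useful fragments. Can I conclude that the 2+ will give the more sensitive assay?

Stable spray, clean isolation and randomized repeats make drift and interference unlikely explanations for a twofold gap. Your absolute score also already includes precursor abundance, so the 3+ is doing about four times worse per unit of precursor signal. The question is whether both ions had a chance to perform at their best.

Energies of 24 to 36 suit typical tryptic peptides, where a basic residue holds a proton and appreciable energy is needed to drive cleavage. Normalization adjusts for m/z and charge, but knows nothing about sequence. Your peptide has only three good protonation sites: the lysine, the histidine and the N-terminus. The 2+ can hold its protons fairly comfortably. The 3+ crowds three onto nine residues with no arginine to anchor them, so repulsion should readily move a proton onto the backbone, where the prolines offer easy cleavage.

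I would therefore expect the 3+ to fragment at considerably lower energy. Even 24 may be past its optimum, breaking useful sequence ions into internal and immonium ions. It could instead be that proline cleavage concentrates the signal in a few fragments at every energy, leaving the fifth strongest weak. Your scores could arise either way, and a best 3+ score at 24 with little surviving precursor would particularly suggest that the range started too high.

So you cannot yet conclude that the 2+ is more sensitive, only that it wins at the energies tested. During the same infusion, add energies of 12, 15, 18 and 21 for both charge states, which should take only minutes, and extend further if either score peaks at an edge. Then choose the precursor by comparing each at its own optimum, and make that wider sweep your routine.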